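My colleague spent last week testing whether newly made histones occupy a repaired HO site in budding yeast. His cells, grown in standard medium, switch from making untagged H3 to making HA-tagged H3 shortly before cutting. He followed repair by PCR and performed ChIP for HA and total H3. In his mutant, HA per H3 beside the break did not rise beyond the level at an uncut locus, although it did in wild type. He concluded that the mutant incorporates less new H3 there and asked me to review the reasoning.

His reading is appropriate for this measurement. A missing rise would be hard to interpret if he were identifying new histones by K56 acetylation. Sirtuins apparently clear that modification from repaired chromatin so promptly that deposition can go unseen unless 25 mM nicotinamide is present. His label, though, is an HA epitope built into the protein. A deacetylase cannot remove it, so there is no reason to repeat the work with a sirtuin inhibitor.

He should finish the analysis normally. For each locus and time, he should calculate (HA IP/input)/(H3 IP/input), compare it with the value before cutting, and display the break and control separately across biological replicates. An immunoblot should confirm that both strains make similar amounts of tagged H3. His PCR data should show comparable cutting and repair, since slower repair could itself delay incorporation. The total H3 trace will help distinguish poor reassembly from reassembly with older histones.

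If those routine checks hold, he can report reduced incorporation of new H3 over the period sampled.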